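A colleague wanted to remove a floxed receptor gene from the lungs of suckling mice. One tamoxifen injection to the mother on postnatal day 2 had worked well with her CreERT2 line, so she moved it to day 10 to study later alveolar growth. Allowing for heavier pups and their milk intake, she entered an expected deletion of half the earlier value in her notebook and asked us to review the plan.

Growth is an unsafe guide here. In kidney, such scaling can overshoot measured late deletion tenfold. Lung may behave differently, so she should measure the receptor locus after each injection day, with enough sensitivity for 1% deletion at day 10. Comparing copies inside and outside the floxed segment can miss deletion when excised circles linger. She should therefore confirm both ages by calibrated digital PCR across the recombined junction, pooling wells to reach 100 positives. In flox/flox pups, percent deletion is 100 times junction copies divided by outside copies.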